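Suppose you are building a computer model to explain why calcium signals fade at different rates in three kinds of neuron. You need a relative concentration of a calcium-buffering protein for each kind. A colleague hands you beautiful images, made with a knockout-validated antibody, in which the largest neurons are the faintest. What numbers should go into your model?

Hold off on giving those large neurons the least buffer. Even a specific antibody may see its target poorly in one cell type, perhaps because the epitope is covered, and every simulation would inherit that mistake. We don't know how common this is, so check. Stain the same cells with another antibody, from a different host and preferably to another epitope. Calculate the ratios between cell types with each. Do they point the same way, with little disagreement compared with the effect? If so, use them provisionally, since linearity remains unproven. If not, don't average them. Measure the protein independently first.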